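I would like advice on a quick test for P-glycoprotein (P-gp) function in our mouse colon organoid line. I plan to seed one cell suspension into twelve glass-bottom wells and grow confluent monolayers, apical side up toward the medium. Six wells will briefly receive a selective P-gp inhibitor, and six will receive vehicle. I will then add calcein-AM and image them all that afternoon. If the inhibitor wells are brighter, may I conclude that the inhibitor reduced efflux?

Go ahead with calcein-AM, and read brightening in the inhibitor wells as reduced P-gp efflux.

The dye becomes misleading when groups could differ in the esterases that make it fluorescent, or when the pump faces a closed lumen inside the imaged object. Both concerns apply when comparing conventional colon organoids from germ-free mice and mice colonized with human microbes. The colonized organoids look brighter even though colonized colon tissue has more P-gp, and their relative pump activity has to be left as unknown.

Your wells come from one suspension of one line and are treated only briefly, so they share their esterases. Their apical surface faces the medium, so exported dye leaves the cell layer. The usual interpretation therefore applies.

1. Confirm that the monolayers are similarly confluent, and distribute inhibitor and vehicle wells across the plate.

2. Apply the inhibitor for your planned brief period, with the same final solvent concentration in the vehicle wells.

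3. Add the same concentration of calcein-AM to every well, keeping inhibitor or vehicle present. Use the same loading time and temperature throughout.

4. Wash all wells alike and image them after the same delay. Choose an exposure that does not saturate the brightest wells, and keep every setting fixed.

5. Subtract background, measure mean fluorescence over the cell-covered area, and average the fields to obtain one value per well.

6. Compare the six inhibitor values with the six vehicle values. You can express the effect as mean inhibitor fluorescence divided by mean vehicle fluorescence, showing the individual wells alongside it.

Blocking P-gp leaves more calcein-AM in the cells for the same esterases to cleave, which is why the signal rises. If your treated wells are brighter, report that the line has inhibitor-sensitive P-gp efflux and that the treatment reduced it.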